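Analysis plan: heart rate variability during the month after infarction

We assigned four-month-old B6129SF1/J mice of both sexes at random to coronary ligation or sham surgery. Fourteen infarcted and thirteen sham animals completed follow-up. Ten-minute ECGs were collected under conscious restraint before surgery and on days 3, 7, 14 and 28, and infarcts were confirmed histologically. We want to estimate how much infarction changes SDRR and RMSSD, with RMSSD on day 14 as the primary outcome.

We will compare infarcted mice directly with shams and interpret the difference in the usual way. That comparison can mislead in restrained C57BL/6 mice, whose variability is already so low that infarction hardly reduces it. Our animals are C57BL/6 × 129 F1 hybrids, a background that starts about three to four times higher and can fall by roughly 60–80%. No change of strain or additional cohort is needed.

1. An analyst blinded to group will verify R-peak detection and remove movement artefacts and intervals adjoining ectopic beats, applying identical rules to every file.

2. SDRR will be the standard deviation of the retained RR intervals. RMSSD will be calculated by squaring the differences between consecutive intervals, averaging them and taking the square root. No difference will span a deleted segment.

3. We will tabulate preoperative values by group. Because results vary among laboratories, readers should use this table to check the starting variability under our conditions.

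4. Each log-transformed index will enter a mixed model containing group, day, their interaction, sex and the log preoperative value, with a random intercept for mouse. We will inspect the residuals before interpreting it.

5. We will report infarct-to-sham ratios with 95% confidence intervals, expressing the percentage reduction as 100 × (1 − ratio). Secondary comparisons will receive a Holm correction.

6. Heart rate will be reported alongside variability. An unchanged rate will not be taken to mean unchanged autonomic tone, since intrinsic slowing after infarction may offset sympathetic acceleration.

7. Deaths will be listed by sex and group. Losing about half of infarcted hybrids is expected, and our conclusions will apply to survivors.

A ratio clearly below one will be reported as reduced variability. A ratio near one with a narrow interval will count as evidence against a substantial reduction, while a wide interval will be called inconclusive.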